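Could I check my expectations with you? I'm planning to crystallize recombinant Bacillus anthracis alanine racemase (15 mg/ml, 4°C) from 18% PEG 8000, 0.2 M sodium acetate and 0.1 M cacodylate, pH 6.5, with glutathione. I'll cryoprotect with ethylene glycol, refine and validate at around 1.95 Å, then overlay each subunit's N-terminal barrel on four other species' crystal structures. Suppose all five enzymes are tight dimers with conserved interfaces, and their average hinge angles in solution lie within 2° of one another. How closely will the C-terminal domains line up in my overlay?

Fitting only the barrels makes any hinge difference appear as displacement of the C-terminal domains, growing with distance from the hinge. A 2° rotation moves an atom 20 to 30 Å from the axis by about 0.7 to 1 Å, so the solution differences alone predict a close overlay.

The main question is whether the crystals will preserve those averages. Lattice contacts and cryocooling can select an unrepresentative angle in a flexible two-domain protein, and your five structures will have different packing and crystallization conditions. An obvious mismatch of 3 to 5 Å would need a rotation approaching 10°. That is plausible for a free hinge, but alanine racemase is a head-to-tail dimer in which each barrel packs against its partner's C-terminal domain to form an active site. A large swing would have to rearrange that extensive, conserved interface, which weak lattice contacts are unlikely to do. I would allow roughly another degree or two, and nothing in your crystallization or cryoprotection conditions suggests more.

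Sequence divergence will also contribute, since homologous domains differ even when perfectly oriented. Roughly 1 Å across the core is ordinary, with more in loops, whereas coordinate error for well-ordered atoms at 1.95 Å should be only about 0.2 Å.

I would expect the C-terminal domains to line up closely, with rotations within a few degrees and core Cα deviations of roughly 1 to 2 Å after fitting the barrels. Distal loops and termini may stray further. Use the same conserved barrel residues for every fit, then fit the C-terminal domains separately to distinguish rotation from internal differences. I would not read a residual difference of a degree or two as species-specific.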